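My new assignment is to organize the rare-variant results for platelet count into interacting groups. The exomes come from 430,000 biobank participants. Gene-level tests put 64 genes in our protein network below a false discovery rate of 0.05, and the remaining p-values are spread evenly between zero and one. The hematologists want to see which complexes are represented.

Do I need to reach past significance when choosing genes for HotNet2? That matters when a few hundred subjects leave causal genes stranded in a modest tail, where I would use a false discovery rate of 0.5 with a floor of 20 genes.

Here the cohort is enormous, 64 genes already pass, and the remainder show no excess of small p-values. Relaxing the cutoff would mainly add noise. I will heat the significant genes with −log p, set the others to zero, and report the subnetworks at each of the four edge thresholds.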